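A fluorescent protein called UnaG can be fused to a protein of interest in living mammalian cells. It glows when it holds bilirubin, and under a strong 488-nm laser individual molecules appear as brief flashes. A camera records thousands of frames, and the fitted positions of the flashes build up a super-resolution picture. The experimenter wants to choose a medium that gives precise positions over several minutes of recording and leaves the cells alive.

Supply glucose oxidase and catalase along with bilirubin, even for living cells. Each flash ends when bilirubin is photo-oxidized, so removing oxygen lengthens flashes about fivefold, yielding more photons and better precision. Flashes restart by binding fresh bilirubin, so blinking continues. Aerated medium instead gives dim flashes and light-damaged cells.

Just before imaging, add 560 µg/mL oxidase, 400 µg/mL catalase and 0.3–1 µM bilirubin to phenol-red-free, high-glucose DMEM (75 mM HEPES, pH 8, 2% w/v glucose). Expect hours of survival after up to 15 minutes at 300 W/cm². Evidence covers one cell line, so check intracellular movement afterwards.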